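# Plating cardiac fibroblasts for angiotensin II calcium imaging

Primary adult mouse ventricular fibroblasts grown sparsely on glass show no measurable angiotensin II-evoked Ca²⁺ entry five days after isolation. Cultures above about 300 cells/mm² show entry, release more stored Ca²⁺ and give larger transients in Ca²⁺-containing solution. Grow cells above that density to measure entry, even though sparse cells are easier to outline.

Sparse plating also favors a myofibroblast-like state: sparse cultures stain for α-smooth muscle actin (α-SMA), and dense cultures do not. Whether this state causes the weaker signaling is not established. High density does not protect against added TGF-β, which at 10 ng/mL raises α-SMA and reduces both release and entry.

A small drop is a workable way to reach high local density. Pre-plate one heart's ventricular non-myocytes in a 25 cm² flask in medium 199 with 10% fetal calf serum, 0.1 µM insulin and antibiotics, changing the medium after two hours. After 24 hours, trypsinize, wash and resuspend at 1,000 cells/µL. Place 10 µL on a dry coverslip, allow 1–2 hours for attachment in a humidified incubator, then add 1–2 mL of medium.

Starting density is the number of attached cells divided by πd²/4, where d is the drop's diameter. Keep the drop within about 6 mm, which gives roughly 350 cells/mm² if all cells attach. Image away from any sparse rim, and count nuclei to match density across groups, since unequal density could mimic a treatment effect.

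For a workable day 5 assay, replace serum with 0.01% bovine serum albumin at least 24 hours beforehand. Load 5 µM Fura-2 AM for 30 minutes at room temperature. Apply 100 nM angiotensin II in Ca²⁺-free solution with 300 µM EGTA to record release, then restore 2 mM Ca²⁺ to record entry.

The exact density cutoff is not established, nor is the density effect on soft or coated substrates, in rat or human cells, or with other agonists.

To check your conditions, plate one preparation densely and sparsely on identical coverslips and compare responses on day 5. If only dense cells show entry, plate densely. If both do, choose by the α-SMA phenotype you need. If neither does, examine α-SMA, dye loading, the angiotensin II stock and thapsigargin-evoked entry. If you cannot check, plate densely.

Choose sparse plating when you want myofibroblast-like cells and can accept weaker angiotensin II responses with no measurable entry. Otherwise, plate densely.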